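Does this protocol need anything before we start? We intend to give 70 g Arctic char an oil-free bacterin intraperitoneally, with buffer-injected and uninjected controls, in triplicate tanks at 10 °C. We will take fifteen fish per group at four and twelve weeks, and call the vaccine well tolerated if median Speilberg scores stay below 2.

Your pass rule assumes that any harm will go on to produce one visible outcome. Whenever a signal takes that additional step, some true positives get filed as negatives. Phage workers know this: a phage may multiply in a bacterium yet fail to spread through agar and make plaques, so plaque tests miss real hosts.

Your equivalent of the plaque is an adhesion. Pigment doesn't count until Speilberg grades 5–6, and rainbow trout commonly get it without adhesions after plain bacterin. I can't say that char behave alike, but if they do, you would pass the vaccine with its side effects unrecorded.

To find out, grade pigment and adhesions separately from 0 to 3, paying attention to the fat below the needle track. More pigment in low-scoring vaccinated fish than in buffer controls would show that the gap applies to char. No score here covers fluid or microscopic fibrin, so log distension before cutting and fluid once inside. Fix the injection site, anterior kidney, spleen, liver and heart regardless of appearance, stain for fibrin with martius scarlet blue, and report affected/examined counts for each finding in every group.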